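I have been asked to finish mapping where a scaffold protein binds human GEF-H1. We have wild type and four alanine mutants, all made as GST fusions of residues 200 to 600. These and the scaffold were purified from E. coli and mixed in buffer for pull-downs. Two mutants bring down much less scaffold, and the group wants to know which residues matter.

The natural first move is to divide scaffold signal by bait and compare each mutant with wild type. Could that mislead me? With full-length GEF-H1 in cells, an alanine can block binding indirectly by raising inhibitory phosphorylation at S886, so I would measure that and repeat each mutation on an S886A background. But our fragment ends at 600, and these are purified bacterial products in buffer. That route is absent, so I need no extra constructs. I will make the ordinary comparison, check folding, and report well-folded weak binders as candidate contacts.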